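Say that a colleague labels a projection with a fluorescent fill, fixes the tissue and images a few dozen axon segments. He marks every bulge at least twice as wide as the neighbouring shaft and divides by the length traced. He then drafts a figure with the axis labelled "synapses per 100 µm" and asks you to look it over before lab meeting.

The axis claims more than he measured. Wider bulges are more often synaptic, but some hold only mitochondria, and synapses on thin stretches go uncounted. The true density could be lower or higher. Labs disagree on the amounts, so he needs to check his own preparation.

To claim synaptic density, he should examine the same axons by volume electron microscopy, multiply his density by the fraction of bulges that are synaptic, and divide by the fraction of presynaptic sites he detected. Failing that, he should relabel the axis "varicosities" and show how widely varying both fractions changes the estimate.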